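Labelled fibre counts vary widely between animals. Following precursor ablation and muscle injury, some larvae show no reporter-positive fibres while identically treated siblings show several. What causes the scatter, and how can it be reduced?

The likeliest cause is uneven ablation, since a few surviving precursors near the wound can label several fibres. Small counts also scatter by chance: with a mean of two, about one larva in seven will score zero.

I would check these in order:

- Ablation may be incomplete. For nitroreductase, use fresh metronidazole, typically 10 mM for 24 hours, protected from light and at a fixed larval density. Confirm cell loss before wounding, and keep the washout interval constant because survivors repopulate.
- Transgene expression may differ, affecting both killing and detection. Outcross a single carrier and sort for similar brightness before treatment.
- Wounds may vary. Use one operator, needle size and somite, and measure the damage by birefringence.
- Scoring may include debris or damaged fibres. With nitroreductase-mCherry, injured fibres can turn red within hours and then fade, probably by taking up mCherry from ablated cells, which inflates early counts. Image before wounding, a few hours after and then daily, and exclude fibres that were already red or only transiently so. Count only intact, striated fibres with new, lasting label, blind, through the whole somite at a fixed time, such as 72 hours after injury.

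To separate these, follow about 15 larvae per group in individual wells, recording starting brightness, surviving precursors and wound size, then plot each against the final count. Include injured vehicle controls, as similar relative scatter there points towards wounding or general scoring problems, though they won't show the mCherry uptake.

If the spread persists, use three clutches and analyse the counts with a negative binomial model that includes wound size and clutch. Keep the zeros, since they may be your best ablations.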